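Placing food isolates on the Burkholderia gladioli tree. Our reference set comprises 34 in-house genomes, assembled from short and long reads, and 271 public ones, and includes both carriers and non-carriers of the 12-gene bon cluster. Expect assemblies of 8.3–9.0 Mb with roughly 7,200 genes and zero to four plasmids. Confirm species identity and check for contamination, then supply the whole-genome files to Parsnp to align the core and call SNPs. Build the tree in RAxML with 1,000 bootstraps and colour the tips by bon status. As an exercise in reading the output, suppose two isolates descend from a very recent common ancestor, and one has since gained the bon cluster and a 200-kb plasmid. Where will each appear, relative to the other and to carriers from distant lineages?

My first thought is whether supplying whole genomes, with plasmids and the bon cluster left in, could pull unrelated carriers together. That depends on which sequence actually reaches RAxML. Parsnp anchors its alignment on unique matches shared by all the included genomes and calls SNPs within those core blocks. Since the set contains non-carriers, the bon cluster cannot be core. The 200-kb plasmid is missing from at least the isolate's close relative, so it drops out too. Neither contributes characters to the tree, and removing them beforehand would change essentially nothing. The plasmid also adds only about 2% to the genome's length, which is within the expected spread.

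I also wonder whether the transfer could have brought in flanking core sequence by homologous recombination. Those donor SNPs would enter the alignment. To move the isolate into another lineage, however, they would have to rival the ancestral signal spread across megabases of core genome. A tract of roughly a few to tens of kilobases might lengthen its terminal branch or disturb the order among nearly identical strains, but is very unlikely to do more. Nothing described suggests replacement on a larger scale.

So I expect the two isolates to sit together, as sister tips or within the same tight clade if other equally close relatives are sampled, separated by very short branches that reflect their few core SNPs. That group should be well supported. The new carrier will be essentially as far from carriers in distant lineages as its non-carrier relative is. Because bon status is painted on after the tree is built, I will see neighbouring tips with different colours, and the carrier colour recurring elsewhere on the tree, as expected for a horizontally acquired cluster.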